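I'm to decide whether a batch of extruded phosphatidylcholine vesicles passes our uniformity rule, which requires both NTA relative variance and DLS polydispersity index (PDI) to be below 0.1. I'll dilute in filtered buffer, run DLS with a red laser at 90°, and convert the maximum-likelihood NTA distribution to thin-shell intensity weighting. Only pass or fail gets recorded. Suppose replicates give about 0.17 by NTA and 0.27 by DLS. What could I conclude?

Dust from the diluent is the obvious suspect for a high PDI, but the buffer will be filtered.

I'm more interested in the fact that I'd be taking a width after reweighting. A weight that favours the middle of a distribution hides its edges. That is probably why thin-shell conversion typically leaves vesicle relative variance about 40% below PDI, and can make a broad batch look uniform.

To mislead me, though, it would have to carry a value under the cutoff. My 0.17 may well be too low, but it fails anyway, and raising it would only make it fail by more. The PDI, which never goes through the conversion, fails too. Nobody will use either number as an exact width. I can run the analysis as planned and, on those results, record a fail.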